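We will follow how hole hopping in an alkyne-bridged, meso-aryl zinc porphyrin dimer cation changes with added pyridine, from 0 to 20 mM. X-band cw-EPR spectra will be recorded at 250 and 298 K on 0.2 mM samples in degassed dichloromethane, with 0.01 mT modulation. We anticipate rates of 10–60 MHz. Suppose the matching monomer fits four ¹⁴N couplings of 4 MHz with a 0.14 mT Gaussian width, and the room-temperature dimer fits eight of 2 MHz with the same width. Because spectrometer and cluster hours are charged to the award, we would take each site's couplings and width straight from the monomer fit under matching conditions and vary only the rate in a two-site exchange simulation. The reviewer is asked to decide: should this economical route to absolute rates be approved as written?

The fit will infer a rate from line shape, so anything else that broadens or narrows the lines can be mistaken for hopping. Modulation of 0.01 mT is far below the 0.14 mT width and is harmless. Degassing deals with oxygen. Intermolecular exchange at 0.2 mM is at most about 2 million events per second, assuming a typical diffusion limit of 10¹⁰ M⁻¹ s⁻¹, so it is secondary. Matched monomer spectra should capture the direct effects of pyridine and temperature, and eight couplings of 2 MHz conserve the total from four of 4 MHz, which supports transferring the nitrogen values.

The width is harder to transfer. A Gaussian of 0.14 mT, about 3.9 MHz, in fluid solution probably consists largely of unresolved proton couplings, including those of the meso-aryl groups. Hopping averages these just as it averages the nitrogens. With twice as many protons at half the coupling, that contribution narrows by √2, to about 0.10 mT if protons account for all of it. A simulation that applies a fixed Gaussian cannot reproduce this.

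Does the unchanged dimer width show that I needn't worry? It could mean that the width has some other origin. But it could equally be a narrowed proton envelope plus residual exchange broadening, which should still be appreciable at 10 to 60 MHz with nitrogen patterns this wide. In that case the fixed Gaussian would absorb the very broadening that measures the rate, pushing the fit too fast, perhaps to the limit where hopping looks like full delocalisation. The bias could also vary with pyridine and distort the trend, all while the fits look good.

I would not approve it as written. I am confident that the width transfer is unjustified, though the size of any error is unknown. I would require the monomer width to be separated into proton couplings and residual broadening, using ENDOR or calculated couplings checked against its spectrum, with those protons included explicitly in the exchange simulation.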